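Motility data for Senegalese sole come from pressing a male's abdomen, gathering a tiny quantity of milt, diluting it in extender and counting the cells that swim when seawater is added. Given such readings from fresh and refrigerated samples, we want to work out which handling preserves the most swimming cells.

Each reading reflects the sperm's original quality less the damage suffered since stripping. Pressure releases urine along with milt, apparently activating cells early, so damage grows with contamination and with time spent undiluted. Even minutes reduce motility and storage life.

Contamination cannot practically be prevented, and discarding affected drops discards sperm. That leaves time, which approaches zero only if dilution happens during collection.

Therefore, start with four expected milt volumes of extender at the syringe tip and draw everything into it, urine included. Measurement can wait, because milt volume equals final volume minus preload.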